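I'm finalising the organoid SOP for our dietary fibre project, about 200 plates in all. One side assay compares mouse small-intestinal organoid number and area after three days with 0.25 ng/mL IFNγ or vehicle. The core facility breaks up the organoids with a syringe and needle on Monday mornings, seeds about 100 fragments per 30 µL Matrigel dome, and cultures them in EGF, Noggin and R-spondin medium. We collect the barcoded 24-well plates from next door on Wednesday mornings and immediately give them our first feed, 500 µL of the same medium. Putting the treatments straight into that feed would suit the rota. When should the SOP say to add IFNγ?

Your endpoint count combines how many fragments were seeded, how many recovered from the needle, and how many survived treatment. Only the last belongs to IFNγ, so the timing matters chiefly if dosing overlaps with recovery. By Wednesday, the fragments have had about 48 hours, normally enough to seal and resume growth. Some repair signalling may persist, but both arms share it. Waiting longer would push the endpoint to day six or seven, when crowding and luminal debris begin to compromise both measurements.

The feed itself will stimulate growth by replenishing EGF, Noggin and R-spondin. That does not confound the comparison, because vehicle wells receive the same stimulus at the same moment. The short journey from next door is likewise shared and is unlikely to leave a differential effect three days later. A separate dosing visit would add handling, while mixing such a low concentration into bulk medium gives more uniform delivery than spiking individual wells.

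Area can reflect swelling as well as growth, and its mean can rise if small organoids die preferentially. However, you are also recording number, which would reveal substantial loss, and a different dosing day would not remove that ambiguity. Variation around 100 fragments per dome adds noise, but seeding precedes treatment and should not favour either arm.

Finally, the cytokine may lose some activity over three days, but that is an ordinary feeding interval and the exposure will be consistent between runs. Your fixed weekly schedule also keeps organoid age constant across the project.

Specify that IFNγ at 0.25 ng/mL, or matched vehicle, goes into the first 500 µL feed on Wednesday morning, immediately after collection, with number and area measured 72 hours later on Saturday morning. I am confident that this timing suits the comparison.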